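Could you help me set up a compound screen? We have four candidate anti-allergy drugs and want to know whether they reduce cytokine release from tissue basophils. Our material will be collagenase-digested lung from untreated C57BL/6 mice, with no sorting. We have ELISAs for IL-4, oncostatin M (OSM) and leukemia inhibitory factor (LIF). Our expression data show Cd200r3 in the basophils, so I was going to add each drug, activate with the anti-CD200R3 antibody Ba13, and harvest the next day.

Change the stimulus to the anti-FcεRIα antibody MAR-1, and harvest at 3 hours. In lung digests, Ba13 at 1 µg/mL can leave all three cytokines at baseline despite the transcript, giving your drugs nothing to inhibit. The reason is unknown. MAR-1 at that concentration induces all three, even in naive mice. An early harvest also lowers background and catches LIF, which is no longer elevated at 24 hours.

1. Perfuse and mince the lungs. Digest for 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing the tissue through an 18-gauge needle at 30 minutes.
2. Filter at 70 µm and lyse the red cells.
3. Seed one million cells per well in a 96-well plate, in 200 µL of DMEM with serum. You need no enrichment, IL-3 priming or IgE loading.
4. Run a drug-free pilot with medium alone, MAR-1, Ba13 and matched isotypes, using each antibody at 1 µg/mL. The evidence is limited and results differ among laboratories, so confirm the pattern in your hands.
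5. Collect supernatants at 3 hours for ELISA. Proceed if MAR-1 raises IL-4 above its isotype.
6. For the screen, pretreat fresh cells with drug or vehicle. Give every treatment its own MAR-1 and isotype wells, harvest 3 hours after stimulation, and check viability.
7. Calculate induced release as MAR-1 minus isotype. Percent inhibition is 100 × (1 − induced release with drug / induced release with vehicle). Repeat with independent preparations.
8. Count basophils and c-Kit-positive mast cells by flow cytometry. Neutrophils may contribute OSM, and MAR-1 binds some Fcγ receptors, so use basophil depletion or purification before attributing a hit to basophils.

If you need CD200R3 stimulation specifically, pilot higher doses, immobilization or priming beside MAR-1, since none is an established fix.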